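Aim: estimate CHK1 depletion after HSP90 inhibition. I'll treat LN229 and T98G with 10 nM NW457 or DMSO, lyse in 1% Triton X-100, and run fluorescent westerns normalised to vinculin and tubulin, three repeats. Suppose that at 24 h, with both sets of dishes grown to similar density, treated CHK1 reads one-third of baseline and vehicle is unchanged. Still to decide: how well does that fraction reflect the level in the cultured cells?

HSP90 inhibitors can kill cells, and dying cells lose CHK1 through caspase cleavage and general protein breakdown. Could that explain the drop? Removing two-thirds of the signal this way would require a large share of the harvested cells to be dying by 24 h. Those dishes should look sparse and full of rounded or floating cells, yet treated and vehicle dishes have reached similar density. Cells that detach mostly leave with the medium, and normalising to vinculin and tubulin corrects for differences in the amount of material collected. A small dying fraction could not produce a threefold fall.

The result also makes mechanistic sense. CHK1 is an HSP90 client that is degraded by the proteasome when chaperoning fails, and 24 h is ample time for this. The unchanged vehicle signal rules out DMSO or time in culture as the cause.

The fraction is a fair estimate of the cellular level. I'll report CHK1 at roughly one-third of baseline, or about 65–70% depletion, with the spread across three repeats for each line.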